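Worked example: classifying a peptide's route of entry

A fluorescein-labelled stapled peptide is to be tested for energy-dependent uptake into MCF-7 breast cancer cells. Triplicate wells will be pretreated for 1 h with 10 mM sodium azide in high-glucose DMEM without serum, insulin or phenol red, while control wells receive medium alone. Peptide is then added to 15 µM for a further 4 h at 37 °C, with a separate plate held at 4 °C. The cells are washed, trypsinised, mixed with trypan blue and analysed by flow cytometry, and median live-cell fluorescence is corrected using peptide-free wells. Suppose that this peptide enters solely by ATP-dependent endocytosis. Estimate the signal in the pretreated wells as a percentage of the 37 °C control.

The obvious reading is that azide blocks cytochrome c oxidase, ATP runs out and endocytosis stops. A peptide with no other way in should then give a signal close to background, much like the 4 °C plate.

That reasoning requires the cells to have no other adequate source of ATP. Azide stops oxidative phosphorylation but leaves glycolysis running, and this medium contains about 25 mM glucose with no glycolytic inhibitor. MCF-7 cells normally obtain much of their ATP from respiration, but they increase glycolysis when respiration is blocked. Omitting serum and insulin does not prevent this, because they take up glucose through GLUT1 without needing insulin.

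Nor will the fuel run out. One millilitre of medium holds 25 µmol of glucose, whereas a few hundred thousand strongly glycolytic cells would use roughly 1 µmol in five hours. ATP may dip, but it should stay high enough to support most endocytosis. The control wells cannot correct for this, because the treatment has simply failed to remove the energy supply.

The 4 °C plate should still show very little uptake, since cold halts vesicle traffic regardless of ATP. Seeing that alongside a weak azide effect, one could wrongly conclude that the peptide crosses the membrane by a temperature-sensitive but energy-independent route.

A proper test would use azide with about 50 mM 2-deoxyglucose in glucose-free medium, keep both present during the peptide incubation, and confirm ATP depletion in parallel wells. Under those conditions, this peptide's signal should fall sharply.

As the experiment is written, the expectation of near-background fluorescence fails. **The azide-treated wells should give roughly 70–100% of the 37 °C control**, even though entry is entirely ATP-dependent. The exact figure depends on how fully glycolysis compensates.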